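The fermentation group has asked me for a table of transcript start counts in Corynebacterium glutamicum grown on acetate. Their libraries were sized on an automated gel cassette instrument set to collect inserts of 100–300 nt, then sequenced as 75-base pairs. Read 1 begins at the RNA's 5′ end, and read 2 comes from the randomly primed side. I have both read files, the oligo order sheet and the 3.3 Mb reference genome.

The collection window tells me what the instrument was aiming for. It cannot guarantee that every insert outlasts a 75-base read. Even after sizing, around half a library can read through into adapter, and direct end-to-end alignment would then undercount whichever loci make short products. Read 1 carries the position I need, so I will build the analysis on it.

1. I take the 3′ adapter from the order sheet, search read 1 for it and plot its starting positions. Default checks may not know this primer tail. If the sheet is incomplete, I look for a recurring sequence after genome-matching prefixes.

2. I remove the adapter without touching the 5′ end, store the insert length and align end-to-end, including reads that had nothing to remove. If adapter is scarce and nearly all reads map whole, I can skip rescue.

3. Otherwise, I drop one 3′ base at a time from each unaligned read, retiring it at its first exact match. It qualifies as a short insert only when adapter comes next, because a miscall or mispriming also interrupts matches.

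4. I set the stopping length using 2G/4^k, the expected chance matches for k bases in a genome of G bases. Here that is about 0.4 at 12 nt and 0.025 at 14 nt. I start at 14, raise it if shuffled reads map too often, and list anything shorter as tentative.

5. I count 5′ bases on each strand, assigning 1/n to each of n tied locations and saving unique-only counts too. Full-length reads, confirmed short inserts by length, and other prefixes get separate columns, since they may come from different places.

6. I check that the extra mapped reads roughly equal the adapter-bearing reads long enough to place, and that their ends gather at known start sites.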